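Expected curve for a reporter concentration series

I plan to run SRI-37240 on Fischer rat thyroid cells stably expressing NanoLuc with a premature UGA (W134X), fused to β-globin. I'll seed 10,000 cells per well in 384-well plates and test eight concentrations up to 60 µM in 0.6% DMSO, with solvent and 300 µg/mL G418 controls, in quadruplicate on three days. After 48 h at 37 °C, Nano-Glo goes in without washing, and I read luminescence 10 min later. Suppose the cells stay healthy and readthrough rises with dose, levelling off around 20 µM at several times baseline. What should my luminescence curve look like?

Let's start with what makes the light. A ribosome stopping at codon 134 leaves a truncated, essentially inactive NanoLuc, while one reading through can make the complete enzyme. With healthy cells and excess substrate, our signal should track the full-length protein accumulated over 48 hours. Readthrough yields fairly little enzyme, so exhausting the substrate in ten minutes is unlikely.

Could SRI-37240 brighten the wells by raising reporter expression, stability or activity instead? Those effects would multiply the basal signal, and G418 would not expose them. But they would have to be severalfold to mimic the whole response, and we are already supposing that readthrough really rises that much. A modest extra effect, such as transcript stabilisation as ribosomes pass the stop, would mostly alter the plateau's height. A matched reporter without the premature stop would help establish mechanism, but we have no particular reason to change our prediction.

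We also leave the compound in the well, so could it inhibit NanoLuc during the read? With an equal volume of reagent, our top dose becomes about 30 µM. To bend the curve down, it would need to inhibit appreciably at that concentration despite abundant substrate. Some compounds do, but nothing given points to this one, and carryover alone is no reason to expect it. The DMSO is matched throughout, so its effect is shared with our baseline.

We should therefore expect luminescence to start near the solvent control, rise with dose and level off around 20 µM at several times baseline, staying roughly flat through 60 µM. On a logarithmic concentration axis it should look approximately sigmoidal. G418 should also read above solvent, although it need not match the SRI-37240 plateau.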